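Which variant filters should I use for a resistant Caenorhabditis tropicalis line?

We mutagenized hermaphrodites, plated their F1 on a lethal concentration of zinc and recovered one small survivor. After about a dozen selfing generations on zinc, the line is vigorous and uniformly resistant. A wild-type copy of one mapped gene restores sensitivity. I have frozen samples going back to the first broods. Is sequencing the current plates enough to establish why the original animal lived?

Best answer: The usual recipe is to sequence the current line and keep homozygous variants, but that misses anything the founder needed and its descendants lost. Two recessive mutations in one pathway can give resistance when both are heterozygous. If one suffices when homozygous, selection fixes it, while a lethal or sterile partner can disappear. Your line would still breed true and be rescued by one gene.

Sequence your earliest unbackcrossed sample alongside the parent. Keep heterozygous calls, including those well below an allele fraction of 0.5, and retain missense, nonsense, splice and frameshift changes even in essential genes. Narrow them by mapping, then knock down each in wild type on zinc, remembering that a negative excludes nothing.

Recreate your leading allele. If its heterozygotes survive like the founder, you are finished. Otherwise, compare plenty of double heterozygotes with each single at the original concentration. Survival of only the doubles supports an interaction. Evidence for such partner loss is thin, so let those crosses decide.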